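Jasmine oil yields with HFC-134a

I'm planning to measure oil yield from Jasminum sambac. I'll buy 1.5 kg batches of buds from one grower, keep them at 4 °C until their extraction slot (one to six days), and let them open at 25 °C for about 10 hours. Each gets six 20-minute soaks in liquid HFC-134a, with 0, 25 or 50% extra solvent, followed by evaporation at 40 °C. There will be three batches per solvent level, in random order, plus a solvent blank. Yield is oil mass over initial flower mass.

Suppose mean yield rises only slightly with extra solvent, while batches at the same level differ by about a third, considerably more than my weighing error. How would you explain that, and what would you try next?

The weak solvent effect is reasonable, since six successive soaks should already recover most of the accessible oil. For example, if each removed half of what remained, you would collect about 98%, leaving little for extra solvent to gain. The scatter therefore probably comes from the flowers or from recovery afterwards.

The step I would look at hardest is the one to six days at 4 °C. Jasminum sambac buds do not hold a fixed stock of oil. They make much of their scent, and release more from bound precursors, as they open, so yield depends on the living tissue working properly during those 10 hours. This is a chilling-sensitive tropical flower, and days of cold storage can impair both opening and scent production, even after rewarming. A sixfold range in storage time could plausibly change yield by a third, especially as HFC-134a extracts relatively little of the wax that would otherwise steady the mass. Random order spreads this effect across solvent levels but leaves it as scatter, and the blank cannot detect it.

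Evaporation at 40 °C could lose volatiles or leave variable water, but with a consistent endpoint and such a low-boiling solvent, I would expect less variation from that. Differences in bud maturity between purchases could also contribute, although using one grower limits them.

My leading explanation is that longer-chilled batches produce less oil, while extraction is already close to complete. First plot yield against days in storage, allowing for solvent level. Then split one harvest into portions extracted after zero, one, three and six days at 4 °C, keeping the solvent level fixed and recording mass on receipt, the fraction of buds opening and any browning. I expect opening and yield to decline together. For the solvent comparison, buy buds for each slot, let them open that evening without refrigeration, and extract at the same stage of opening.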